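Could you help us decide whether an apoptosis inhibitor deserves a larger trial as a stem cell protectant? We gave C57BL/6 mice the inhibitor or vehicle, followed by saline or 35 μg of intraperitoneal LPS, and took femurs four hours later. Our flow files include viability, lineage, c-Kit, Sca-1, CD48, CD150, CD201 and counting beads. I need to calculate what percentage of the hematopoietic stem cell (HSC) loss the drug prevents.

First establish whether there is a loss to prevent. Inflammation can induce Sca-1, so CD201 may look like the safer marker, but HSCs sharply lower CD201 within four hours of LPS while conventionally gated numbers hold steady. With a CD201 gate, a drug that merely preserved the marker would appear to save cells.

1. In all four arms, define HSCs as live, single, lineage-negative c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ cells.
2. Calculate HSCs per femur as (HSC events ÷ bead events) × beads added ÷ fraction of marrow stained.
3. Report CD201 intensity, percentage positive and both subset counts separately, using a fluorescence-minus-one boundary.
4. Compare LPS with saline in the vehicle arms. If the total holds while cells shift from CD201⁺ to CD201⁻, there is no depletion, and percentage protection is undefined.

Evidence for the stable total is limited, so overlay Sca-1 and c-Kit across your arms. If intensities and totals both move, recount without Sca-1 to look for progenitor contamination. Any claim that the drug protects stem cell function will need transplantation.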